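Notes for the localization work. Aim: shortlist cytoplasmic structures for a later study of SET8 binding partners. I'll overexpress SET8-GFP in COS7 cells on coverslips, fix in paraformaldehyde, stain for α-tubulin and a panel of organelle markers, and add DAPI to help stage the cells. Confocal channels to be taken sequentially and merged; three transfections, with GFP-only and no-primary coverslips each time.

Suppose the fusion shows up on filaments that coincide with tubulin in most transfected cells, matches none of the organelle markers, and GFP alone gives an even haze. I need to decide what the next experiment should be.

Microtubules go on the shortlist, and the next experiment should test whether endogenous SET8 associates with them. I'll run a microtubule co-sedimentation assay on untransfected cell extracts, comparing taxol-stabilised with nocodazole-treated samples and blotting pellets and supernatants for SET8 and tubulin. SET8 that pellets only when polymer is present would justify looking for its binding partners in that fraction.

The imaging supports this choice. Could the overlap just be tubulin signal leaking into the GFP channel? Sequential acquisition makes that unlikely, and leakage would also draw filaments in the stained GFP-only cells, which show an even haze. That haze also argues against GFP itself binding the filaments. The pattern appears in most transfected cells and matches none of the organelle markers, so microtubules are the clear candidate.

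What I have so far is the location of an overexpressed fusion of a protein best known for its nuclear role. That is enough for a shortlist, and co-sedimentation will ask whether the native protein behaves similarly at its normal abundance.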